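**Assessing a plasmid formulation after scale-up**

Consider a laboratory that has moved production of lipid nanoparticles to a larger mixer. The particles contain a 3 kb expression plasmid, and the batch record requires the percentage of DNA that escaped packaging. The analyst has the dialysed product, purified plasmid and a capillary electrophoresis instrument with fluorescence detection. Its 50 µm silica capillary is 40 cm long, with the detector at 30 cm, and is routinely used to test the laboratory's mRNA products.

The decisive detail is the change from mRNA to DNA. Bare silica at +10 kV and 0.6 psi resolves free mRNA, but free plasmid co-migrates with the particles, which fluoresce because dye apparently enters them. Integrating the merged peaks overstates free DNA, while the lack of a separate peak falsely implies complete encapsulation. The analyst must instead suppress electroosmotic flow and reverse the polarity.

1. Replace the NaOH rinse with one minute of dynamic neutral coating solution.
2. Fill the capillary with 25 mM Tris, pH 8.0, containing SYBR Green at 1:10,000.
3. Stain the intact product by adding 10% by volume of 1:100 dye. Inject for 10 seconds at 1 psi.
4. Separate at **−10 kV with 0.6 psi forward pressure**, exciting at 488 nm and detecting at 520 nm. Free DNA should appear at around 2–3 minutes and particles at 4–7.5 minutes.
5. Adjust the voltage-to-pressure ratio if resolution is poor. The range of 15–25 kV/psi comes from normal polarity and is only a first guide.
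6. Spike the product with plasmid and verify proportional growth of the early peak.
7. Disrupt another aliquot in 10–50% propanol for ten minutes at room temperature, then stain and run it. Select a level at which transfer of signal into the early peak plateaus. Avoid Triton, whose micelles might associate with DNA or affect staining.
8. Calibrate intact and disrupted aliquots against matrix-matched plasmid standards and correct for dilution. Calculate percent free = 100 × free concentration / total concentration. A simple area fraction reads too high because encapsulated DNA is shielded.

The procedure rests on limited evidence, so establish recovery, linearity and detection limits with spikes and serial dilutions. The early peak may also contain external DNA–lipid complexes. For comparing particle profiles between batches or during ageing, retain normal polarity, which distinguishes subpopulations better.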